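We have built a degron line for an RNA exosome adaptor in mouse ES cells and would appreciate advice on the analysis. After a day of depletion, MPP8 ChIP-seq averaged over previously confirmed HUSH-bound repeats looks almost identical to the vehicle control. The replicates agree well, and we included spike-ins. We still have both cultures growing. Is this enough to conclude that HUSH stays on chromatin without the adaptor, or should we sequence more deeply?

Deeper sequencing will not settle it. MPP8 also binds outside HUSH, notably with TRIM28 at LTR elements, including confirmed HUSH targets. Your flat average could conceal HUSH loss offset by independent MPP8 gain.

1. Most importantly, profile TASOR, the defining subunit, alongside MPP8 in vehicle and depleted cells. Use an endogenous tag if possible, since TASOR antibodies are unreliable.
2. Label control peaks as having both proteins or MPP8 alone. H3K9me3 cannot make this distinction.
3. Split the targets by TRIM28 occupancy, H3K9me3 and repeat family, keeping LINE-1 apart from LTR elements.
4. Calculate log2(depleted/vehicle) from normalized signal for each protein in each class.

Let TASOR decide whether HUSH stays. If it drops while MPP8 rises at TRIM28 sites, report HUSH loss with increased independent MPP8 binding. A matching rise at MPP8-only sites supports that reading.

This discrepancy is known from one cell type and has no correction factor, so your own TASOR data must establish whether it occurs here. For now, HUSH occupancy at your TRIM28-bound repeats is unresolved.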